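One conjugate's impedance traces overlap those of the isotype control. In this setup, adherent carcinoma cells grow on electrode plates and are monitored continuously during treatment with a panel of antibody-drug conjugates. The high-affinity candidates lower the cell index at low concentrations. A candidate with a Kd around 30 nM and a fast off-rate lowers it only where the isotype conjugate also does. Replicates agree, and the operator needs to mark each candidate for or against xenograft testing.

Marking this candidate inactive could throw away the panel's best performer in vivo. Electrodes register cell loss whatever its cause, and pinocytosis or free payload can kill cells before a moderate binder occupies much target. In tumors, that binder may escape the trapping near vessels and faster clearance that hamper tight binders.

Calculate C/(C + Kd), taking C as the isotype IC50. If C were 1.5 nM, occupancy would be about 5%, ignoring avidity, and the overlap would be uninformative. Loosening the selectivity cutoff will not fix this.

Check internalization, conjugate quality, and specific cell binding well above Kd, and advance the candidate if all three are satisfactory. Run xenografts with equimolar dosing, matched loading, and an isotype arm, cutting doses about threefold until candidates differ. Allow six to seven weeks for regrowth and at least three for blood sampling, then choose on sustained low-dose control and tolerability.

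The supporting evidence is slim and may not cover sparse antigens or payloads lacking bystander activity. Staining tumors for human IgG at 24–72 hours lets you check penetration yourself.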